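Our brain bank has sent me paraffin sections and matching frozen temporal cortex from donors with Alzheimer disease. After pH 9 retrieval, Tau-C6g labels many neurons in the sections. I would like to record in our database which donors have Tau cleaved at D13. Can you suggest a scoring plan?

Base your entries on denaturing blots of the frozen cortex. Tau-C6g stains epitope-free mouse brain, and its staining of Alzheimer sections can survive preadsorption with cleaved Tau, so your slides cannot establish cleavage.

Run donor lysates beside Caspase-6-digested recombinant human Tau, undigested Tau and Tau-knockout mouse brain. Record a positive when a Tau-sized Tau-C6g band appears in the donor and the digest but in neither negative control. Enter donors without bands as undetermined, since cleaved brain Tau can escape detection. Validation is thin, so check sensitivity by digesting some brain-derived Tau too.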